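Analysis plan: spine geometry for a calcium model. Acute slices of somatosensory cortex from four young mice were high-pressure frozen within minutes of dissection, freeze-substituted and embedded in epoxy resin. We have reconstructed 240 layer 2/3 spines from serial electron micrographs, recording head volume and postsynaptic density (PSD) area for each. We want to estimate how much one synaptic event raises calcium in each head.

We will use the dimensions as measured. Rescaling becomes a concern when slices are immersed in aldehydes and conventionally dehydrated, which can shrink heads while sparing PSDs. Each structure then needs its own calibration, starting from ×1.22 for head diameter, ×1.81 for head volume and ×1 for PSDs. Findings differ between laboratories, so those factors need checking against frozen tissue. Our slices were high-pressure frozen and freeze-substituted, which makes them the reference preparation already. Enlarging these heads would make the predicted calcium rises too small.

1. We will verify pixel size and section thickness, and exclude incomplete spines and regions with visible ice damage.
2. We will set each synaptic conductance in proportion to measured PSD area.
3. We will divide calcium entry, in moles, by measured head volume, and then account for buffering and extrusion.
4. We will summarize the predictions for each mouse before comparing animals.

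The report will note that acute slices only approximate living brain, because cutting can cause swelling.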